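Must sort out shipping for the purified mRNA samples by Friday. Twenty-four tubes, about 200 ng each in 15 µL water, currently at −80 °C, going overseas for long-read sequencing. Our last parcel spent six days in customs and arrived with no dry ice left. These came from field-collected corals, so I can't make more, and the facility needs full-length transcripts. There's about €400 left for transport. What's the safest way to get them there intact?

I'd ship them dried in an RNA stabiliser, such as GenTegra-RNA, so a customs delay matters much less. Send half of each sample if the facility can work with 100 ng.

1. Today, confirm the facility's input requirement and acceptance of the stabiliser, and order the tubes. Tubes and express postage should be roughly within budget, but get quotes.

2. Check permits. Stony corals are CITES-listed, which can cover RNA extracts, and Nagoya rules may apply. Have the recipient's broker review the paperwork.

3. Dry some expendable RNA first, hold it at 37 °C for as long as you can spare, and compare its Bioanalyzer trace with a frozen control.

4. Dry the samples in a SpeedVac without heat, seal them in foil with desiccant, and include control RNA for checking on arrival.

If the tubes can't arrive in time, add 20 µg of glycogen, 0.1 volume of 3 M sodium acetate and three volumes of ethanol. Ship on 10 kg of dry ice, declaring both ethanol and ice. Precipitated RNA tolerates warming far better than RNA in water. For cDNA sequencing, you could instead send full-length cDNA made with the facility's protocol.

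Book by Friday, but dispatch on Monday to avoid a weekend in a depot. If permits are unresolved, keep everything frozen and move the sequencing slot.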